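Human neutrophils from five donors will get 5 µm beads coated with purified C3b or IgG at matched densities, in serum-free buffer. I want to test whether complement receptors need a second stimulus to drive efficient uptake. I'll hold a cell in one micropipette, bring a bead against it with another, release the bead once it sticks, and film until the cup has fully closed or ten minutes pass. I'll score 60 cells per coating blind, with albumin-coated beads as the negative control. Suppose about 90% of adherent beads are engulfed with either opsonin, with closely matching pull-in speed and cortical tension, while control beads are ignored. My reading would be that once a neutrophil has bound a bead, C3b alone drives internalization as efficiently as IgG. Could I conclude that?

Your comparison covers several obvious problems. Serum-free buffer limits stray opsonins, matched densities make the coatings comparable, and ignored albumin beads argue against uptake driven by the bead itself. Scoring only adherent beads would hide a difference in capture, but your claim explicitly starts after binding.

The harder word is "alone", because it requires that the cells receive no second stimulus. Every cell you score is being held by suction, deformed against glass and prodded with a bead. Neutrophils respond to mechanical deformation, which can raise calcium, mobilize receptors and activate integrins. That could supply the very priming you are testing for. Releasing the bead ends the pushing, but the cell remains aspirated throughout uptake.

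Would your controls reveal this? A primed cell could still ignore albumin because it has no suitable ligand to bind. IgG can drive uptake without priming, so it would work either way. Matching speed and cortical tension would also be expected whether C3b was sufficient or the pipette had enabled it. I can't say that your handling does prime the cells, but both explanations predict your result, and they give opposite answers to your question.

So you could conclude that bound C3b and IgG beads are engulfed similarly by pipette-held neutrophils, but not yet that C3b alone is enough. I would add a comparison without pipettes, letting cells from the same preparations meet beads by gentle settling on a nonadhesive surface, with and without a deliberate primer such as TNF. Score the fraction of bound beads internalized within ten minutes of contact. If C3b still matches IgG without the primer, your reading is supported for isolated neutrophils. If it catches up only with the primer, a second stimulus is needed, and the pipette was probably providing it.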